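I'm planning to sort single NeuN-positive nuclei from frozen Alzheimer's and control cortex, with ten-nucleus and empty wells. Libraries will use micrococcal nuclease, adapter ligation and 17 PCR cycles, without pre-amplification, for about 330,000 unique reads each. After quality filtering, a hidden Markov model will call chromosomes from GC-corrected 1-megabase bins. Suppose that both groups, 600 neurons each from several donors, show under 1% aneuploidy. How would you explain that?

My first question is whether library losses and sparse reads could make aneuploid neurons look normal. With 330,000 unique reads over roughly 3,000 bins, I get about 110 reads per bin. Even chromosome 21 contributes roughly 3,500 to 4,000 reads, giving counting noise below 2%, against a 50% shift for a gain or loss. Noise would need to be around ten times larger to obscure that. Random fragment losses are already reflected in the unique read count, and omitting pre-amplification limits regional bias, so I dismiss this explanation. The single X in any male donors offers a direct check.

I also wonder whether quality filtering could discard the aneuploid nuclei. A whole-chromosome change leaves coverage smooth within each chromosome, so ordinary filters for depth and bin-to-bin noise should retain it. Hiding a substantial rate would require strongly selective rejection, which I think unlikely.

I would conclude that whole-chromosome aneuploidy really is rare in these cortical neurons, with no large increase in Alzheimer's disease. Fewer than six cells in 600 puts the upper confidence limit at roughly 2% or less per group. That leaves room for small differences and says nothing about neurons already lost, but it argues against widespread aneuploidy among surviving NeuN-positive neurons.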